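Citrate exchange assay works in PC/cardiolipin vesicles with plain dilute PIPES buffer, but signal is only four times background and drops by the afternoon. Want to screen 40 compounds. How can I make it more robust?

I'd first suspect that the vesicles are losing their internal citrate or carrier activity during the day, and that residual external label is inflating the background. Assuming this is radiolabelled exchange, I'd work in this order:

1. Freeze proteoliposomes in single-use aliquots, then thaw, extrude and remove external citrate just before each run. Keep them on ice and use them within about two hours.
2. Load with 10 to 20 mM citrate, use 20 mM PIPES at pH 7.0 on both sides, and balance osmolarity with NaCl or sucrose. Test 0.5 mM EDTA against trace metals before adopting it, since stripping divalent cations at low salt can stop transport in cardiolipin vesicles, probably by destabilising them. Your system may differ, so also compare a batch with about 1.5 mM free Mg²⁺ throughout and no EDTA. Magnesium binds citrate, so match free citrate between them.
3. Run a blank with stop inhibitor added before the label, using around 20 mM benzene-1,2,3-tricarboxylate for the mitochondrial carrier. If it is high, use longer separation columns or collect a narrower vesicle fraction.
4. If uptake itself is low, try twice the protein and an extra Bio-Beads treatment. Keep external citrate at or below its Km and sample within the linear phase.

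Before screening, compare morning and afternoon aliquots and aim for a Z′ above 0.5. Test compounds in duplicate, in blocks of ten with their own vehicle and inhibitor controls, at a constant DMSO level of 1% or less. Check hits for vesicle leakage, which mimics inhibition.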